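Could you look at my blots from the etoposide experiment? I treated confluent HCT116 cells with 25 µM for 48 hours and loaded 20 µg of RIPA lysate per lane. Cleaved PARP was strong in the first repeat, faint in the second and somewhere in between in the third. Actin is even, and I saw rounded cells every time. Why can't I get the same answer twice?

I can't see the blots here, but my best bet is that you're losing a variable share of the dying cells at harvest. Apoptotic HCT116 cells round up and detach, so aspirating the medium and rinsing discards the cells richest in cleaved PARP. Actin still looks even because you load equal protein from whatever remains. Pool the medium, wash and scraped cells, spin at 500 g for five minutes, wash once in cold PBS and lyse the whole pellet.

If you already keep the floaters, confluence is the main suspect. Etoposide kills cycling cells most effectively, and plates that all look confluent can differ considerably in growth arrest and medium exhaustion. Seed a counted number, around 300,000 per well of a six-well plate, and treat 24 hours later in fresh medium at roughly 40 to 50% confluence.

Less likely are uneven extraction and drug delivery. PARP binds chromatin, so sonicate the RIPA lysate before clearing it, or lyse directly in hot SDS buffer. Use single-use etoposide aliquots in DMSO, check for crystals and mix into warm medium just before dosing.

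One experiment should separate the main possibilities. Treat subconfluent and confluent wells in duplicate, harvesting only attached cells from one and everything from the other. A much stronger band in the pooled sample implicates harvesting, while a difference between pooled samples implicates density. Include DMSO controls and a 24 hour set, since cells that die early can become leaky and lose protein by 48 hours. If you have the three old lysates, run them on one gel too, because transfer and exposure alone can make separate blots disagree.

For the final repeats, use an antibody that sees both the 116 and 89 kDa bands, and report cleaved PARP as a fraction of the total from unsaturated images. If that still varies, annexin V staining of pooled cells will tell you whether the amount of death really differs.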